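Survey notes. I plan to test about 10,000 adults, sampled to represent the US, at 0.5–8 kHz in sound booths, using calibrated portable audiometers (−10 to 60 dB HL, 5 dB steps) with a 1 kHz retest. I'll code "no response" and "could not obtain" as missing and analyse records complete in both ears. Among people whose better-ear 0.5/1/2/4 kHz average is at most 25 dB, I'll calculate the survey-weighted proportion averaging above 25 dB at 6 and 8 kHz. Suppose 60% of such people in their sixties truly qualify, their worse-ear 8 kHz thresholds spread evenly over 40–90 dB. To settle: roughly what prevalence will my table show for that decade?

I need to work out who survives into the complete records. The booths, calibration and 1 kHz retest support the thresholds I can measure, but the audiometer stops at 60 dB HL. Anyone with a higher threshold gives no response, which I code as missing, and requiring complete data in both ears then removes the whole person. One poor ear at 8 kHz is enough, so I would be excluding people for having the very condition I want to count.

That would matter little if only a few percent of qualifiers exceeded the limit. With worse-ear thresholds spread evenly over 40–90 dB, however, only 20 of those 50 dB are in range, and I keep about 40% of them. Out of 100 people in their sixties with normal speech-frequency averages, 60 qualify and just 24 of those remain.

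Could losses among the 40 nonqualifiers cancel this? They would have to drop out at the same 60% rate. Their high-frequency averages are 25 dB or better, so apart from a few with markedly asymmetric hearing or failed tests, they should all stay. That leaves 24 out of 64, or 37.5%. Treating the thresholds as eleven equally likely 5 dB steps gives about 41%, and nonresponses at other frequencies could lower either figure a little. The survey weights will not restore the excluded people.

My table will therefore show roughly 38–40% instead of the true 60%, and the rise with age will be flattened because older people exceed the limit more often. I should code "no response" as a threshold above 60 dB, separately from "could not obtain", and keep those records. Entering 65 dB is enough to classify the 6 and 8 kHz average, since even −10 dB at the other frequency leaves it above 25 dB.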